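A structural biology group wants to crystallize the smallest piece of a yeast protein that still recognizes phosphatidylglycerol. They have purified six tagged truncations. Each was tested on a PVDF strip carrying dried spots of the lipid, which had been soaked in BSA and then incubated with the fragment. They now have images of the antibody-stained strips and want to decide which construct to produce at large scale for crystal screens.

Signal requires both a fragment that binds and lipid that it can reach. BSA arriving first may cover the small head groups, so a blank could wrongly eliminate the best construct. Removing BSA would leave the PVDF sticky. It follows that both should arrive together, letting the fragment compete for lipid while excess BSA coats the rest. Put each dried, unblocked strip directly into fresh 3% BSA in PBS with 0.1% Tween 20 containing 1–5 µg/mL fragment, and rock for 1.5 hours. Masking remains unproven, so compare pre-blocked duplicates, and confirm binding with liposomes before scaling up.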